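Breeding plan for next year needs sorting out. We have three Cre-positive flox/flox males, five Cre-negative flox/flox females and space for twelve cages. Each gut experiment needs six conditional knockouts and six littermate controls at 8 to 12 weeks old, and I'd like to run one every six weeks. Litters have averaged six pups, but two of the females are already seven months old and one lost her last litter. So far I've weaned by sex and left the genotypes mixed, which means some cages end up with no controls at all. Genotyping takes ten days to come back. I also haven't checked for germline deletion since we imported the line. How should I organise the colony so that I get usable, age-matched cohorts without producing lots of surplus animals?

I'd keep three Cre-positive male by Cre-negative female matings, leaving eight stock cages and one spare. Mate four females in the same week every six weeks, starting 11 to 15 weeks before each experiment. Expect about three litters, or nine pups per genotype, using both sexes. Single-sex cohorts need five or six litters.

First, PCR breeders' ear biopsies for the deleted allele, since routine genotyping can mistake flox/null for flox/flox. Replace germline carriers and screen every litter.

Replace both older females with Cre-negative daughters from screened parents, starting with the one that lost her litter.

Biopsy pups by day ten, if your protocol allows, so results arrive before weaning. Keep mixing genotypes to balance microbiota, but deliberately put two or three of each in every same-sex cage.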